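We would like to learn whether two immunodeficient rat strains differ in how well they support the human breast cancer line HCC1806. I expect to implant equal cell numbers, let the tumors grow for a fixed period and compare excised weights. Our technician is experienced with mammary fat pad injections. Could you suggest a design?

Most people would use the fat pad alone because it is the natural location. In mice carrying MDA-MB-231, however, that location misses Rag1-null strain differences visible in the flank, while revealing a stromal integrin α11 effect undetected subcutaneously.

Your rats may behave differently, so pilot both locations in both strains. Use separate age-matched females, one cell preparation, and matched implantation and analgesia. Check placement, weigh the tumors and test the strain-by-site interaction, reading any null as local. Keep both locations unless they show a similar strain gap with narrow confidence intervals.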